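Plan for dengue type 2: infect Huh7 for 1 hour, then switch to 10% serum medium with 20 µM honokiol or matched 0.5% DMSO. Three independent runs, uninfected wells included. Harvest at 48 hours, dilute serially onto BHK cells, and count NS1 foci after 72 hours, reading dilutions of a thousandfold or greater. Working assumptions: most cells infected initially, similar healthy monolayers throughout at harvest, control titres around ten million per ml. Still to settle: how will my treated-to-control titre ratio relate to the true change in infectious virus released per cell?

If this ratio ended up misleading you, the first suspect would be honokiol damaging the Huh7 cells, leaving fewer to produce virus. That is reasonable to consider at 20 µM, but a tenfold drop from cell loss alone would require losing about 90% of them, which contradicts your similar, healthy monolayers. Serum also binds much of this lipophilic compound. An unnoticed difference of perhaps 20% in cell number would matter only for a small effect. Subtler changes in host metabolism could lower output, but that would still be a real reduction per cell.

The step your Huh7 controls cannot see is honokiol travelling with the supernatant and suppressing foci on the BHK cells. At a thousandfold dilution, though, it is at most 20 nM, with 0.0005% DMSO. It would have to remain active at a thousandth of your treatment dose, which is unlikely.

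Reduced spread could also exaggerate the effect by leaving fewer infected cells. Since you add the drug after entry and most cells are already infected, there is little room for that amplification.

Your ratio should therefore approximate the true change in infectious virus released per cell, as accumulated at 48 hours, so a ratio of 0.1 means roughly 90% less. Assuming a 100 µl inoculum, controls will give about 1,000 foci at the thousandfold dilution, letting you quantify reductions up to roughly a hundredfold. Report anything beyond that as a bound. The ratio will not tell you whether the drug's target is viral or cellular.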